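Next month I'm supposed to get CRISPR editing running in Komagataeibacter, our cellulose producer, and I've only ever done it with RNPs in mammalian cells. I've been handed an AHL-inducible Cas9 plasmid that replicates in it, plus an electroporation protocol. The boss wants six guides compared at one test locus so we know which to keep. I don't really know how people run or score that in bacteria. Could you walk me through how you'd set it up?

I'd score each guide on how well it kills without a repair template, then on how many survivors are edited with one. Most bacteria lack efficient end joining, so a cut usually means death or homologous repair, and your usual indel readout won't work.

Clone the six guides plus a non-targeting control, electroporate, and select without AHL. Grow three colonies of each at 30°C in selective HS medium with about 0.2% (v/v) filter-sterilised cellulase. The cellulase matters because cellulose clumps ruin both OD readings and colony counts.

First pilot the AHL matching your regulator at roughly 0.01 to 10 µM, choosing the highest dose the control tolerates. Then match culture densities and spot tenfold dilutions on selective agar with and without AHL. Count after three to five days and divide induced by uninduced counts, which keeps electroporation efficiency out of the comparison. A hundredfold drop relative to the control is encouraging. If nothing kills, check Cas9 expression before blaming the guides.

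If Cas9 toxicity capped your dose, weaker guides may look inactive. Cells can survive more Cas9 briefly, so before rejecting those guides, try one generation in broth at about five times the growth-arresting dose, provided plasmid-free cells tolerate it, then plate without AHL. This is unproven in Komagataeibacter and won't help a saturated promoter, so compare it with mild and no induction, including the non-targeting control.

Next, give the best two or three plasmids the same repair template, with roughly 1 kb arms making a small deletion that removes all their target sites. Induce, screen about 24 colonies per replicate using primers outside the arms, and sequence a few positives. If you get killing without edits, allow more growth before induction. Keep the guides that consistently give the highest edited fraction.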